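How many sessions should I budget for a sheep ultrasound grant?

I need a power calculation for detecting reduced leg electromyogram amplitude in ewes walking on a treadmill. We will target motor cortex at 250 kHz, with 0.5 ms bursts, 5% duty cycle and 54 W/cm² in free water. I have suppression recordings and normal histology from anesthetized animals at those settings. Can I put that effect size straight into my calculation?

Your calculation needs the effect at a dose the ewes will accept awake, and that will probably be about a third of your present intensity. Most conscious sheep may shake their heads or move abruptly at settings like yours. Normal histology does not predict this, and getting them used to the headgear does not reliably prevent it. Run a pilot first.

1. Convert your output to in situ spatial-peak pulse-average intensity. Sheep skull transmits about 0.26 of the intensity at 250 kHz, so 54 × 0.26 gives about 14 W/cm². Multiplying by 0.05 gives a temporal average of 0.7 W/cm², which can still provoke reactions.
2. Try about ten seconds of sonication on each awake ewe. If you add an excitatory scheme, test it separately with five bursts.
3. Whenever she reacts, reduce the output and try again until she is undisturbed. Budget for roughly 5 W/cm² in situ, with an occasional animal near a tenth of the original setting.
4. Log her final intensity and use it in her off-target sessions too. Randomize these with on-target and no-ultrasound sessions, and film them so you can exclude unrelated movement.
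5. Record both hind legs during steady walking, with one minute of sonication. For each 30-second segment, calculate 100 × (mean rectified amplitude − baseline)/baseline. Confirm a contralateral decrease that recovers and is missing from controls.

Now base the power calculation on the pilot's variability, within and between ewes, and a conservative on-target minus control difference. Expect an effect of only several percent, and remember that repeat sessions are not independent animals.

These planning figures have a narrow evidence base, so let the pilot check them. In particular, do not assume that the lower dose works as strongly as the original.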